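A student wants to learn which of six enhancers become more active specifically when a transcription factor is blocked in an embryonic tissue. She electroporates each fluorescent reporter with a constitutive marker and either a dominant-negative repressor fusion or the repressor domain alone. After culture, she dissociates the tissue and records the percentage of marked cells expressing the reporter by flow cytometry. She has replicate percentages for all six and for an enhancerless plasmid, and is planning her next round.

Add an enhancer from an unrelated cell type in that tissue, and test it under both effectors in the same backbone. It must give countable signal, and the factor must not specifically control it or its cell type.

**1. Why are her existing controls insufficient?**

The fusion can raise enhancers broadly, perhaps through nonspecific activation or increased differentiation. Comparing with the repressor alone leaves that rise in the result, while an enhancerless plasmid may be too silent to reveal it.

**2. How should she identify a specific response?**

For every reporter, she calculates F, the mean percentage with the fusion divided by the mean with the repressor alone. Then S = F(candidate) / F(unrelated enhancer). With about four biological replicates in each of two independent experiments, she requires a significant rise and S clearly above 1 both times.

**3. Would a highly significant threefold increase qualify?**

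It would not if the unrelated enhancer rose similarly. She would report it as indistinguishable from background. That background can be about two- to fourfold, but this estimate rests on little evidence, so her own measurement must decide.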